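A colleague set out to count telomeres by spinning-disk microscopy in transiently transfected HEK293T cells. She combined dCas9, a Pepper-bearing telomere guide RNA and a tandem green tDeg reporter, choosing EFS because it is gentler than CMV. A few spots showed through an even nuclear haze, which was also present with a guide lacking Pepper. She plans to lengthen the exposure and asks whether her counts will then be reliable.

Longer exposures will collect more haze along with the spots. Haze without Pepper points to unbound reporter surviving, probably because it is produced faster than the proteasome clears it. Being gentler than CMV does not put EFS inside the range where this reporter stays dark.

After confirming the construct, she should swap EFS for UbC and, in parallel, miniCMV. Each version needs guides with and without Pepper, comparable guide expression, and identical timing and camera settings. She should keep the version giving the best spot contrast with nearly black control nuclei and spots bright enough to count. Cytometry with circular Pepper offers a separate check, in which mean fluorescence with the aptamer is divided by the mean without it. Support for the promoter ranking is narrow, so her own images should settle the choice.

If the spots are then faint, she should brighten each molecule with a twelve-unit split-GFP design, since a stronger promoter risks bringing the haze back. An N-terminal nuclear localization signal can also reveal more foci while preserving switching.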